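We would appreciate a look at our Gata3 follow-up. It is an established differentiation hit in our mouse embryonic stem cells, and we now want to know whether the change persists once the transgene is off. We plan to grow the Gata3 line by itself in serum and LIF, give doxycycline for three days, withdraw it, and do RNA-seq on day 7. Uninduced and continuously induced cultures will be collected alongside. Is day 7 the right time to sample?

Keep the day 7 collection and all three arms. Sampling at about 24 hours is for discovering factors in a mixed library, where some potent ones dwindle among faster-growing cells before a late harvest can score them. Gata3 is already a hit and will be grown alone. Your question is whether its effect lasts, and only a sample taken well after withdrawal can answer that.

Plate replicates of each arm. On day 3, wash the withdrawal cultures thoroughly and return them to medium without doxycycline, giving the other arms matching medium changes. On day 7, count live cells, extract RNA from all arms together, and confirm that transgene expression has fallen in the withdrawal arm.

Then compare pluripotency genes, lineage markers and overall profiles. If the withdrawn cultures remain close to the continuously induced ones, the change has persisted for four days without inducer. If they resemble the uninduced ones, the culture has not maintained it. Your design makes exactly that comparison, so run it as written.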